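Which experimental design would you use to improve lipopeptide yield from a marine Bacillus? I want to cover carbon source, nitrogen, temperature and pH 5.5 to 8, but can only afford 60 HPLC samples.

I'd use a small screen to choose the ingredients, followed by a Box-Behnken response surface design. Allow 12 samples for screening, 27 for optimisation, nine for confirmation and 12 for standards, recovery checks and repeats.

First, cross three carbon sources (say glucose, sucrose and glycerol at 20 g/L) with two nitrogen sources (glutamate and sodium nitrate, matched at about 0.5 g/L nitrogen) in duplicate flasks. Run these at 30 °C and pH 7, keeping 1 g/L yeast extract and your usual salinity throughout.

Take the best pair into the Box-Behnken design, with carbon at 10, 25 and 40 g/L, nitrogen at 0.3, 0.75 and 1.2 g/L, temperature at 25, 30 and 35 °C, and starting pH at 5.5, 6.75 and 8. The 27 runs include three centre points and estimate curvature and pairwise interactions. Check growth at the extremes by OD beforehand and narrow any range where it fails. Fit a quadratic model, then compare the predicted optimum, a nearby alternative and your original medium in triplicate.

No single one of the usual buffers covers your pH range, and switching between them confounds buffer with pH. Use 100 mM MOPS in every flask and record pH twice daily. It barely buffers at 5.5, so holding that value is best done in a pH-controlled reactor. MES is the obvious addition, but at 100 mM it can suppress lipopeptide production in B. subtilis. That may not apply to your isolate or to weaker blends, so if you want to include it, first spend four spare samples on MOPS with and without MES at pH 6.5.

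Avoid strong phosphate buffer, which precipitates with seawater salts. Extract whole broth with methanol, because lipopeptides can drop into the pellet at pH 5.5 and make a productive culture look poor.

Keep fill volume, shaking and harvest time (say 72 hours) fixed, and randomise flask positions and injection order. Freeze an earlier and a later sample too, so spare injections can check timing for the winners.

If you already know your preferred sources, skip the screen and spend those samples on replication. If incubators are scarce and temperatures must run in separate batches, use a computer-generated split-plot design with each temperature repeated, so batch differences aren't mistaken for temperature effects.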